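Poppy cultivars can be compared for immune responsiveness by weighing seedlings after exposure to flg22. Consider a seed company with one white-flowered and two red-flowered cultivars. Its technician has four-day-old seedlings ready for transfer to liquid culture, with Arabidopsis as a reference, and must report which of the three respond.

The customary choice is Arabidopsis medium with 1% sucrose, but this sugar can leave responsive poppies nearly as heavy as untreated ones. Arabidopsis is still stunted, giving false reassurance. Instead, grow the seedlings for five to seven days in sucrose-free liquid Murashige and Skoog medium with 5 µM flg22 or water. Expect responders to weigh about a quarter less than their controls. Because the evidence covers few cultivars, first run both sucrose levels side by side under otherwise identical conditions, and only then consider attributing a missing response to genotype.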